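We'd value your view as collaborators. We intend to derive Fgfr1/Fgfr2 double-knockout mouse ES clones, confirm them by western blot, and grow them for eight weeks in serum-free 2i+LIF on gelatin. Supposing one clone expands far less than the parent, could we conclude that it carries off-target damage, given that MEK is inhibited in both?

Your inference relies on a downstream inhibitor making an upstream deletion neutral. A drug may leave some activity, and a receptor can have several outputs, so that neutrality needs testing. Otherwise you could discard a correct clone for showing a real effect of receptor loss.

There is a related warning. Mouse ES cells lacking the ligand FGF4 can slow drastically in extended serum-free 2i+LIF culture, despite MEK inhibition and for no established reason. They should be kept in 2i+LIF with 10% fetal bovine serum, withdrawn at least a day before experiments.

Whether receptor mutants behave likewise is untested here. Track cumulative doublings in several independent clones, each with and without 10% serum, for all eight weeks. A shared slowdown would argue against off-target damage. If serum relieves it, use serum for maintenance and remove it a day or more before assays.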